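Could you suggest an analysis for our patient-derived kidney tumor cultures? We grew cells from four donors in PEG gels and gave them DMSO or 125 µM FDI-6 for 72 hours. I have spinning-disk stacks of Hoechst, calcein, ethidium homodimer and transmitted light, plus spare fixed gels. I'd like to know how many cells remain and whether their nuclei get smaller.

Your channels arise from separate processes: calcein marks cytoplasm with esterase activity, ethidium enters through damaged membranes, and Hoechst must reach DNA and fluoresce there. FDI-6 near your dose can abolish that last signal while membranes still exclude ethidium. A nuclear count could consequently overlook around half your treated cells.

Start by drawing objects from calcein alone, keeping thin, protruding ones. Include ethidium-positive cells, flag anything seen only in transmitted light, and summarize fused colonies separately. Next, find DNA pieces and attach them to their bodies. A body containing five pieces is one cell with a fragmented nucleus. A body containing none is also one cell, with its nuclear size left blank.

For every gel, give the cell total and the proportions with fragmented and undetectable nuclei. Show those proportions beside each donor's size comparison, since shrinkage is measurable only where staining persists.

Evidence on donor variation is slim, so verify each condition by blinded counting. Use your spare gels for lamin staining to learn whether the unseen nuclei are still there.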